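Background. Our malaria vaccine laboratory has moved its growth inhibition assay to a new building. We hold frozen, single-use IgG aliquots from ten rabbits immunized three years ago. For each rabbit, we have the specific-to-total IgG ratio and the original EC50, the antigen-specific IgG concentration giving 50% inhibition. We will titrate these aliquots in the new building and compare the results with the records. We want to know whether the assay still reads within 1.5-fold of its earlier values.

Rationale. A freshly immunized comparator is needed when vaccines would otherwise be compared across cohorts, because separate sets of rabbits can make antibodies of different potency. Here, the old and new measurements come from the same IgG preparations. Cohort cannot differ between them, so a paired re-assay of the archive answers the question without further immunization.

1. Check the freezer records and thaw one unused aliquot per rabbit for each run. Keep animals separate and confirm each total IgG concentration.

2. Repeat the original dilution series with the same parasite line, incubation time and readout. Include negative-control IgG and the usual growth controls on every plate. Perform three independent runs, varying sample positions.

3. Calculate specific IgG in each well as total IgG multiplied by that rabbit's recorded specific-to-total ratio.

4. Fit a four-parameter logistic curve against log concentration and interpolate the EC50. Report any sample that never approaches 50% inhibition as a lower bound, and investigate it before accepting the assay.

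5. Average each rabbit's log EC50 over the runs and subtract its original log EC50, giving a paired difference, d.

6. Calculate the confidence interval as mean(d) ± t × SD(d)/√n, where n is the number of paired rabbits and t is Student's 95% critical value with n − 1 degrees of freedom. Back-transform the mean and limits to obtain the new-to-original ratio. Also report each run's ratio, since this interval does not capture shifts shared by a whole run.

7. Accept the assay if the interval and each run's ratio lie between 0.67 and 1.5. A nonsignificant difference alone will not count as agreement.

8. If the values have shifted, investigate both assay conditions and storage damage, because this comparison alone cannot separate them. If they agree, retain the remaining aliquots for routine monitoring.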